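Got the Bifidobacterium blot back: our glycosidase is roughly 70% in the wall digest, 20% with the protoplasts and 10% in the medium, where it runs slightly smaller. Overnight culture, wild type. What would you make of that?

That looks like a normal wall-associated enzyme. The 20% with the protoplasts is probably protein in transit or incompletely digested wall, and the smaller form in the medium fits proteolytic shedding, which is unsurprising overnight. The wall form may also run higher because it carries peptidoglycan fragments.

I'd call it predominantly wall-associated and carry on. For a figure, repeat at mid-exponential phase with protease inhibitors during fractionation, load equal culture equivalents, and include a cytoplasmic marker to check for lysis. The share in the medium will probably shrink.

If you want to claim covalent anchoring, check for a C-terminal sorting signal and show that the protein stays with the walls after boiling in SDS.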